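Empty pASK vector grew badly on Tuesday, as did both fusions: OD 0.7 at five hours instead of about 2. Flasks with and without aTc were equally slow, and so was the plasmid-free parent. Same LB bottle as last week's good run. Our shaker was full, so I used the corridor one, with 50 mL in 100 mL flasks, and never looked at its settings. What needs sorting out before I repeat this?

Sort out the corridor shaker's temperature and speed, and put less medium in each flask. The plasmid-free parent was just as slow and aTc made no difference, so nothing here implicates your constructs or induction. The LB worked last week, which makes it unlikely too.

Temperature is my first suspect, because shared shakers often get left at 25 or 30 °C, and that alone could give you OD 0.7 at five hours. Ask who used it on Tuesday, as the settings may have changed since. Check the real temperature with a thermometer in a flask of water left inside for an hour, and make sure no timer stops the shaking partway through.

Aeration probably contributed. A 100 mL flask holding 50 mL gets short of oxygen as the culture thickens, especially at low speed. Use 10 to 20 mL in those flasks, or put 50 mL in a 250 or 500 mL flask, at 200 to 250 rpm. If you took earlier readings, plot them on a log scale. Slow growth from the outset suggests temperature, while a normal start that flattens early suggests oxygen.

For the repeat, book your usual shaker, prewarm the LB, and start everything from fresh overnights at OD600 0.05. Include the parent and read every 30 to 45 minutes. At 37 °C it should double in roughly 20 to 30 minutes once out of lag, so you will know whether growth is normal before adding aTc. Dilute samples above about OD 0.6 for reading. If you will need the corridor shaker again, put a matching parent flask in there at the same time. Should the parent still crawl in your own shaker with the right fill, make fresh LB and restreak from the freezer.

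Don't use Tuesday's run to judge whether the fusions are toxic, since poor growth conditions can hide a real cost of expression.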